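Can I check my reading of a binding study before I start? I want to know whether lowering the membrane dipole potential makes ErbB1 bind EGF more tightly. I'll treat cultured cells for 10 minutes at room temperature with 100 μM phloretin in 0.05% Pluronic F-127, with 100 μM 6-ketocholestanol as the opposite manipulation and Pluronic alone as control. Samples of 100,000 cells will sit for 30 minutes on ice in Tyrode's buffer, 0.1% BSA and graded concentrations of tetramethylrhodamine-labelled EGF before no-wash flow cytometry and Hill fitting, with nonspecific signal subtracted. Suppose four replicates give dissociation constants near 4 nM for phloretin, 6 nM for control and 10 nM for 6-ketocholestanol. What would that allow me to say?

The labelled EGF starts in solution, where some can be lost to tube walls or taken up by the receptors themselves. BSA limits the first loss. The second matters because the fit treats added ligand as free ligand. As a rough estimate, 100,000 cells with 100,000 receptors each in 200 μl supply under 0.1 nM of sites, which is negligible. With two million receptors each, they supply about 1.7 nM and raise the midpoint by roughly 0.8 nM. That offset would be shared by all groups and could not create a spread from 4 to 10 nM.

At the surface, ice largely prevents internalization and degradation, and omitting the wash preserves bound ligand until it is read. Cold also slows binding, so 30 minutes may leave the lowest concentrations short of equilibrium. The midpoints could then partly reflect association rates, which makes them apparent constants but is unlikely to reverse their order. Nonspecific signal is subtracted, and a uniform change in rhodamine brightness would alter the plateau without moving the midpoint.

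The modifiers also have somewhere else to go. Phloretin can leave the membrane and bind BSA during incubation, but this would shrink its effect. Both compounds have other membrane actions, yet opposite shifts from agents that move the dipole potential in opposite directions make unrelated side effects a less economical explanation.

The result would therefore support the proposed reading: phloretin raises apparent EGF affinity about 1.5-fold and 6-ketocholestanol lowers it about 1.7-fold, consistent with a lower dipole potential favouring binding. This applies to intact cells on ice and does not distinguish a change in receptor conformation from one in dimerization. A di-8-ANEPPS measurement in the binding buffer would document the dipole shifts, and one longer incubation would show whether the values can be called equilibrium constants.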